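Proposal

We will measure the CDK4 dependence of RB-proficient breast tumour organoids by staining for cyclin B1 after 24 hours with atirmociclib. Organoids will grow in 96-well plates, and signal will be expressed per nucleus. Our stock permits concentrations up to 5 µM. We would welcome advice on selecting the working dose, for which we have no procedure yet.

Review

Smaller organoids might seem a problem, but scoring per nucleus allows for that. My concern is reading one blocker's effect as one target's contribution, which fails when a connected process also moves the signal. In neurons, blocking N-type calcium channels can actually raise calcium, because coupled potassium channels open less and the spike widens. Here, stalling cells in cyclin B1-rich G2/M could make dependent organoids look indifferent.

In prostate cancer cells, atirmociclib's suppression partly reverses around 4 µM, probably through other CDKs. For organoids this is only a suspicion, so test it. Use the drug's full CDK profile to plan twofold dilutions, measure DNA content in dissociated samples, and include RB-deficient organoids. Choose a dose that lowers cyclin B1 and enriches G1 while leaving the RB-deficient controls growing normally.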